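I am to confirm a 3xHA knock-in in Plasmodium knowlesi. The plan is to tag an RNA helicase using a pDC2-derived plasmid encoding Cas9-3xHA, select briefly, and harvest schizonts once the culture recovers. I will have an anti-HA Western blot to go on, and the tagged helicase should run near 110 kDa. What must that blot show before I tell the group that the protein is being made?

My antibody has two proteins to find, since Cas9 carries HA too. In P. falciparum, parasites edited with these plasmids can go on making Cas9 after selection, and their schizonts give anti-HA bands at about 168 and 95 kDa. The parent has no construct, so comparing with it makes either band look specific.

The smaller band's size isn't established in P. knowlesi, which means I can't count on 110 kDa being clear of it. I need a P. knowlesi line whose only HA-tagged protein is the same Cas9, and I should start it alongside the knock-in.

I'll harvest matched schizonts from that control, the parent and the edited line, and run them side by side. I'll image the uncut membrane and confirm that the control shows full-length Cas9 at 168 kDa, because a control without Cas9 expression can't reveal its bands.

If my candidate is missing from both controls, I'll report it as the helicase. If it coincides with a Cas9 band, I'll try running the gel longer, and move to a helicase antibody or another tag if they still overlap.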